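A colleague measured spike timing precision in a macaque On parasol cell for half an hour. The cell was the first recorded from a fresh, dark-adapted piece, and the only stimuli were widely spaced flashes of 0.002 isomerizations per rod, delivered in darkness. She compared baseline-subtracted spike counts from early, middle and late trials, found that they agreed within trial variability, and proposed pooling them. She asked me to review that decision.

Her check is appropriate. Dark responses become unreliable indicators of stability when a background has intervened, because exposure can weaken the suppression of small responses and so hide rundown. This tissue never saw a background, either during her recording or for an earlier cell. Her flash strength was also constant, so the nonlinearity of dark responses does not confound the comparison.

Early and late trials therefore sample the same adaptation state. She should pool them, calculate timing precision as planned, and report the flash strength with the result.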